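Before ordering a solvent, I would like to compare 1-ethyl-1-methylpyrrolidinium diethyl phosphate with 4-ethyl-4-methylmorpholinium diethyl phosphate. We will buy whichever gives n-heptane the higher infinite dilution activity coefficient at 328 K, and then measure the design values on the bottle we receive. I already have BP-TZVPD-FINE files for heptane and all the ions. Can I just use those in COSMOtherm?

Yes, use them. FINE causes trouble when you need absolute alkane values in these liquids, because it runs about tenfold high and BP-SVP-AM1 comes closer. Your purchase depends only on which liquid gives the higher value, and all three levels get that right reliably. Your design numbers will come from measurement anyway. Labs' results do differ, so glance at a measured alkane value in both liquids to confirm the direction. Run both at 328 K with the same settings and mole-fraction basis, and order the one with the higher coefficient.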